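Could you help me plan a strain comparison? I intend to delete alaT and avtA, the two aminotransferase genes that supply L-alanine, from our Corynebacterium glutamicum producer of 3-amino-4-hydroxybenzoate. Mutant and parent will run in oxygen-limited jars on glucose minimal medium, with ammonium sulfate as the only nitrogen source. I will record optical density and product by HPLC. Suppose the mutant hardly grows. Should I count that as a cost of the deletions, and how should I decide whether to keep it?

Yes, count it as a cost, and handle the strain as you would any auxotroph.

There is a similar case in which poor growth misleads. An oxygen-limited lactate dehydrogenase mutant making this product grows poorly in urea-free CGXII, yet outproduces its parent, and urea improves its growth. Your deletions, however, remove the cell's means of making alanine, which it needs for protein and cell wall. Urea supplies nitrogen and CO2, and neither replaces the missing enzymes, so there is no reason to screen urea doses.

Confirm the requirement by growing washed mutant cells with and without L-alanine. Then run mutant and parent in replicate in the same alanine-supplemented medium, with matching volume, stirring and airflow. Measure biomass, titre and glucose consumed, and follow residual alanine so that you know whether it runs out.

Include the price of the supplement in your comparison. Keep the mutant if its gain in titre and yield pays for the alanine. If it does not, or if your process must run without amino acids, stay with the parent.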